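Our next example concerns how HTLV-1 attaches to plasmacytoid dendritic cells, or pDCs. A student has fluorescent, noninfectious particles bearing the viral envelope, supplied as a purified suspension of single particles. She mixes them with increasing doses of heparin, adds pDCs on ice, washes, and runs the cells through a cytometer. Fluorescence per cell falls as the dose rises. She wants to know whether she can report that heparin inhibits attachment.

What a competitor does in a binding assay depends on the physical form of the virus. A free particle has its envelope exposed, so heparin in solution can occupy sites that would otherwise engage heparan sulfate on the cell.

Things can go differently when HTLV-1 sits in the matrix on an infected cell, or in that matrix isolated intact. Embedded virions are probably shielded, and heparin's long chains may tether the matrix to the pDC. There, limited evidence points to more interferon and, with whole cells, more contacts.

Now look at what went into her tubes. She used purified single particles. There is no matrix to shield them and no infected cell for a pDC to stick to, so the ordinary reading is right.

She should subtract the fluorescence of cells given no particles, divide each treated value by the same donor's corrected untreated value, and plot that fraction against dose. With the usual viability gate and replicates, she can report that heparin inhibits attachment of these particles.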